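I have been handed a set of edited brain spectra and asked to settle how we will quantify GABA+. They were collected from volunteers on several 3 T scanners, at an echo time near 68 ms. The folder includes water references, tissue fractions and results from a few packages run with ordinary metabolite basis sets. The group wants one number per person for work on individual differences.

My instinct is to sort the packages by fit error. But what would a package have to do to score well? Around half the peak at 3.0 ppm is macromolecular, something of unclear origin sits at 3.2 ppm, and these bases describe neither. A package could erase both from the residual by fattening GABA. I would be rewarding it for measuring the wrong thing, and probably getting inflated values that rank people less faithfully.

So above all I need to see what each one calls GABA. For every vendor I'll superimpose the mean spectrum, separate components, baseline and residual. GABA extending over 3.2 ppm counts against a fit. So does a baseline humping up into 3.0 ppm, which probably makes the estimate too low. If I'm stuck with these results, I'll take a fit that does neither, however untidy its leftovers.

I'd rather rerun them with somewhere for the macromolecules to go: a 3.0 ppm Gaussian, scaled to two protons and 14 Hz wide at half height. GABA+ is then that plus GABA. I'll hold the baseline stiff and inspect the widths again, as the extra component could pick up the neighbouring feature itself. I shouldn't promise a big improvement, and plain Gaussian peak fitting should do about as well.

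Next I want an outside check. Voxels richer in grey matter should show more GABA. I'll use water-referenced estimates and skip tissue correction, which would build the tissue fractions into the answer. Within each method and site, I'll multiply by the global median over the local median. Then I'll drop bivariate outliers, rank-correlate with grey matter fraction, and bootstrap people to see whether any method is clearly worse.

Even sixty people leave about ±0.25 on a correlation, so with few volunteers or similar voxels I'll lean on the overlays. This check doesn't prove accuracy, and broadening is an interpretation of shapes. If anyone has tuned the settings, I'll need to judge those fits afresh.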